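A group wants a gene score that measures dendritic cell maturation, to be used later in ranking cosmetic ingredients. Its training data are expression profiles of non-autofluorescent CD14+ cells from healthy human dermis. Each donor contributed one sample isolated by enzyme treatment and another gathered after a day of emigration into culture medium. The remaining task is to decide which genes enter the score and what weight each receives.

The usual approach weights each gene by its emigrant-to-digest ratio, but that ratio also reflects which cells were able to leave. Following the RNA shows how.

The digest's CD14+ gate holds CD1c+ dendritic cells and CD1c− macrophages. Let a gene's expression be d in the former and m in the latter. If macrophages provide a fraction f of the RNA, then:

Digest = (1 − f)d + fm.

The macrophages have little CCR7 and remain in the dermis. Emigrants are essentially the dendritic cells, with expression altered by a true factor k:

Emigrants = kd.

Dividing gives the measured ratio:

R = kd / [(1 − f)d + fm].

For a constant, dendritic-specific gene, k = 1 and m = 0, so R = 1/(1 − f). At f = 0.5, that is a spurious doubling. For a macrophage gene, m greatly exceeds d and R approaches zero. Hundreds of genes distinguish the subsets, so the score would partly measure cell identity.

R equals k for every gene only when f = 0. **The training samples must therefore be CD14+CD1c+ cells on both sides.**

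1. Digest with a marker-sparing collagenase, and establish that yields suffice.
2. Gate viable CD45+HLA-DR+CD3−CD19− singlets, rejecting autofluorescent and XCR1+ events.
3. Sort the double positives, including CD1c-dim cells, against fluorescence-minus-one controls for each preparation. Leave lectins out of the gating.
4. Profile CD14+CD1c− digest cells to estimate m. Negative weights that track this profile suggest contamination.
5. Verify that CD80 and CD86 rise, then derive weights from the new ratios.

The derivation assumes that CD1c− cells neither emigrate nor gain CD1c. Support is limited and varies between laboratories, so examine digests of the leftover tissue and restain each sorted subset after 24 hours in culture. Even k includes other culture effects, and digestion can shrink it by inducing maturation transcripts.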